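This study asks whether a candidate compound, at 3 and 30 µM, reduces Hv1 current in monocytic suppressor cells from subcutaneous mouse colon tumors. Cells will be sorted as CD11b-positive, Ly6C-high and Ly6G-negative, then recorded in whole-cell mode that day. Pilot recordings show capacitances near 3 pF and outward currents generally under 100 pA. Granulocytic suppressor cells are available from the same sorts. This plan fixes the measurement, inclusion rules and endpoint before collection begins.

Inclusion will depend on neither reversal potential nor amplitude at moderate voltages. Residual leak shifts the reversal of very small tails toward zero, so these criteria would remove authentic recordings.

1. Solutions will be strongly buffered and contain impermeant ions, at pH 6.2 internally and 7.4 externally.
2. Cells will be held at −80 mV and ramped from −60 to +150 mV over two seconds, every 12 seconds. This limits time at strongly activating voltages.
3. Each sweep will be fitted to I = aV + b between −60 and −30 mV, after confirming that this segment is linear and subthreshold. The line will be subtracted from the entire sweep, since leak can rival the signal.
4. Amplitude will be the corrected current near +145 mV, averaged across three stable sweeps.
5. The bath will pass through pH 6.4, 6.2 and 5.7 and return to 7.4. Current should decrease reversibly, with threshold rising from about −15 mV by roughly 40 mV per unit. Step families will be reserved for quantifying thresholds.
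6. Inclusion will require stable leak and baseline, current clearly exceeding subtraction error, and a reversible pH response. Numerical limits will be fixed from pilot noise and drift.
7. Compound or vehicle will be applied at pH 7.4, with one concentration per cell if recordings are short. The endpoint is I(drug)/I(baseline) at plateau, compared with time-matched vehicle.
8. ClGBI at 200 µM will come last because washout is slow. Roughly 75% inhibition relative to baseline will support identity without proving it alone.
9. Reversal will be measured in granulocytic cells, with and without compound, as an indirect check for altered internal pH.

The expected values derive from a single tumor model, the inclusion rules are reasoned proposals, and step intolerance is unquantified. We will check them in pilot cells. Because slowed or shifted gating can resemble block during ramps, steps and tails will be preferred wherever cells support them.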